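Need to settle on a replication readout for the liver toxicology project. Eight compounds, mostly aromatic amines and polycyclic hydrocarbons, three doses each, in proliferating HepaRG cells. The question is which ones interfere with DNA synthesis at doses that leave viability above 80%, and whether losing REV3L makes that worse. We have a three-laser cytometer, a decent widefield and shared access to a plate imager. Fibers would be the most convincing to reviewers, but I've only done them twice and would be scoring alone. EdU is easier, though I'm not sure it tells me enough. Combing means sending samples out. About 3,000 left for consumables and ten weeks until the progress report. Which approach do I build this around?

Build it around EdU cytometry and save fibers for the best two hits. Eight compounds, three doses, two genotypes and three repeats make 144 samples before controls, far too many fibers to score alone.

Treat for 24 hours in multiwell plates, pulse with 10 µM EdU for 30 minutes, and stain for DNA content and γH2AX. Report median EdU intensity within S phase as well as the S phase fraction, with viability measured in parallel for each genotype. Include aphidicolin, and BPDE as a REV3L-dependent control. The plate imager is better if cells are scarce or clump badly.

Your biggest risk is metabolism. Proliferating HepaRG have much lower CYP activity than differentiated cells, so aromatic amines especially may look falsely negative. Spend the first two weeks comparing benzo[a]pyrene with BPDE and testing one amine with and without S9. If activation is poor, use a three to four hour S9 exposure followed by recovery.

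Screen in weeks three to six, then run fibers at one dose per hit in weeks seven to nine, since EdU cannot separate slower forks from fewer origins. Compounds that need activation may take hours to slow forks, so time the fiber labelling from a short EdU time course, as labelling straight after a brief exposure could miss the effect. Allow roughly 1,500 for the screen and 800 for fibers, keeping the rest in reserve. Buying EdU and fluorescent azide separately saves a lot over kits. Outsource combing only if origin spacing becomes the question.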